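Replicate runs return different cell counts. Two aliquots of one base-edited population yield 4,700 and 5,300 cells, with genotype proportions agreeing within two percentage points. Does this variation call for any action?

No action is needed. A difference of about 12% in recovered cells is ordinary variation from counting, loading, encapsulation and cell calling. The genotype proportions are what matter, and agreement within two percentage points is good for separate runs. Report both replicates with their cell counts, and keep the same loading concentration and analysis settings for future samples.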